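Messenger RNA for the common chromatin enzyme NSD1 is barely detectable in HepG2 liver cancer cells. A knockdown there probably has little to remove, so an unchanged readout can be mistaken for evidence that the enzyme is redundant.

Hamster cells used as blanks for a human receptor can still admit particles aimed at it, probably through their own version, which inflates the estimated background. Both lines contribute something that is attributed to the experiment.

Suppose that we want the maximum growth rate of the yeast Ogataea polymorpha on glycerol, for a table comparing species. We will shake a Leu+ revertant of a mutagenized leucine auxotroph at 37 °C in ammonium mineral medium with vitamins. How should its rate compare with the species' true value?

Again, an established stock is presumed normal, so its own limitations could pass for results.

| Stock | Assumption | What gets blamed |
|---|---|---|
| HepG2 | Enzyme present | Redundancy |
| Hamster cells | Receptor absent | Nonspecific uptake |
| Revertant | Leucine synthesis fully restored | Glycerol |

The rate may be too low. This is only a suspicion for Ogataea, but it happens in Pichia X-33, a nominal wild type with defective His4 and over 70 other mutations from GS115. X-33 needs histidine in preculture and culture to reach its maximum, and Y-11430 is the proper wild-type reference.

Accordingly, sequence the revertant's marker and compare zero, standard and doubled leucine in both culture stages. A partial defect should show as a gain largely absent in the unmutagenized ancestor. Use that ancestor for the table.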